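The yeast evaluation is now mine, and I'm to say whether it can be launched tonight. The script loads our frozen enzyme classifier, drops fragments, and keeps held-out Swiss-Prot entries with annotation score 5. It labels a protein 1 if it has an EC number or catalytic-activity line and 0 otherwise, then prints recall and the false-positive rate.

"Otherwise" bothers me. A default category collects whatever the rule fails to recognise, including real positives, and a predictor that gets those right appears to get them wrong. A yeast hydrolase whose activity is noted only as a Gene Ontology term would receive a 0. Enough of those, and I'd be telling the group that our model overcalls more than it does.

Score 5 is no protection, since it measures the amount of annotation. I can't call these proteins nonenzymes just because two fields are empty.

Before launch I'll add a grading stage that never sees predictions. After screening for pseudoenzymes, inhibitors and noncatalytic subunits, it will mark explicit catalytic annotation as enzyme, name or family evidence as likely enzyme, a recognised noncatalytic role without catalytic evidence as nonenzyme, and the rest as uncertain. I'll read a sample of each, then have the script print counts, mean probabilities and fractions flagged by grade next to the overall rate.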